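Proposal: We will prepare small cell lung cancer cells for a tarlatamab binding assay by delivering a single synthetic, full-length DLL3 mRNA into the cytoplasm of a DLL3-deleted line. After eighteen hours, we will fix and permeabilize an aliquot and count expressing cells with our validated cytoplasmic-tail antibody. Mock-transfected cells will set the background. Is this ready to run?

Review: You are detecting one end of a protein whose other end binds the drug, which matters if some forms lack the detected part. Certain amyloid dyes likewise label plaques in one inherited prion disease but leave the cores dark in another, possibly because the fold differs.

In patients' circulating tumor cells, altered splicing can apparently abolish DLL3 tail staining while leaving the tumor responsive to tarlatamab. A negative there means only "cytoplasmic epitope not detected" until the extracellular domain and transcript are tested.

That problem requires a transcript that can be spliced in different ways. Your cells have no native DLL3 gene, and the supplied message bypasses nuclear splicing, so it encodes the tail and the drug's site together. Run the count with the tail antibody as proposed.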